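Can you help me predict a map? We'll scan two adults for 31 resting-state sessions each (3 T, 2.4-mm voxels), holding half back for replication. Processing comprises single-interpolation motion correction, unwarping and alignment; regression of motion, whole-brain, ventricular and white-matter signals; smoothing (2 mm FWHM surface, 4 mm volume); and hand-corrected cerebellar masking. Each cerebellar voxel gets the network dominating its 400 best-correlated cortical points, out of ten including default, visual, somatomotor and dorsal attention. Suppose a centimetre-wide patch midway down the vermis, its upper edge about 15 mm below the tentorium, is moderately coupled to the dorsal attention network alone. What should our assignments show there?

The distance below the tentorium is the key detail, because occipital signal can blur into the uppermost cerebellum and make it look visual. That effect reaches only a few millimetres. Your 4 mm kernel has a standard deviation of about 1.7 mm, and even with 2.4-mm voxels and interpolation, total blur is only roughly 5 mm FWHM. At 15 mm, with unwarping and a hand-corrected mask, the occipital contribution is negligible.

With about 15 sessions per half, moderate coupling should let dorsal attention points dominate the top 400. You should see a dorsal attention patch roughly a centimetre wide, recurring in the held-back data, with edges shifting by a voxel or so.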